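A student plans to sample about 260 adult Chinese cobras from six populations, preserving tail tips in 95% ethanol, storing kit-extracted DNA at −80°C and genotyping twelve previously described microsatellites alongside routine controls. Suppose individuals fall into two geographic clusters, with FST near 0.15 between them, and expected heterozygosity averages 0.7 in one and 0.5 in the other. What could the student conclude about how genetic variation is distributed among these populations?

The handling matters here only if it changes which alleles get called, and does so differently between regions. Ethanol at 95% dehydrates tissue and suppresses nucleases without cross-linking DNA. Scales can slow its penetration, and residual ethanol or skin pigment can inhibit PCR, but tail tips are small, kit washing and drying remove most inhibitors, and short microsatellite targets tolerate some fragmentation. Storage at −80°C will not change repeat lengths. To turn a heterozygosity of 0.7 into 0.5, allele dropout would have to be severe and concentrated in one cluster, which would show up as failed reactions and inconsistent genotypes. I see no reason to expect that.

The primers deserve a thought too, because previously described markers may match one lineage better than another and leave null alleles. That can inflate FST and distort diversity. However, it would need to affect several of the twelve loci strongly to create this pattern, and it would usually leave locus-specific homozygote excesses within populations. Provided the routine checks show none and the contrast is spread across loci, I would not regard it as a serious alternative.

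Your student could conclude that the six populations form two genetically differentiated geographic groups, with one appreciably more diverse at these markers. An FST near 0.15 means that roughly 15% of the variation in that comparison lies between the clusters and 85% within them. This is substantial differentiation for microsatellites, whose high heterozygosity limits how large FST can get, and it is consistent with restricted gene flow. The lower heterozygosity suggests a smaller long-term effective size, a bottleneck or a founder event, although these figures cannot distinguish among them or establish separate taxa. A hierarchical AMOVA and pairwise FST values would show how much further structure lies among populations within each cluster.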